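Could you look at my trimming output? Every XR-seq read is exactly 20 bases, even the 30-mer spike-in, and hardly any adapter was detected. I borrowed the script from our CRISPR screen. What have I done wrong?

Most likely the script hard-crops reads to 20 bases, the length of a CRISPR guide. Cropping before adapter trimming would also remove the adapter before it could be detected.

- Look for Trimmomatic CROP:20, cutadapt -l 20 or fastx_trimmer -l 20. Remove it, along with any fixed 5′ clipping.
- Check that the script specifies your XR-seq 3′ adapter, since it may still be searching for guide vector sequence.
- Check the raw FASTQ. If those reads are already 20 bases, ask the facility for untrimmed files. You only need to resequence if the run itself was too short.

Rerun from raw reads using cutadapt with your adapter, -m 15 and --discard-untrimmed. The spike-in should return at 30 bases, with mammalian excision products peaking around 26 to 27.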